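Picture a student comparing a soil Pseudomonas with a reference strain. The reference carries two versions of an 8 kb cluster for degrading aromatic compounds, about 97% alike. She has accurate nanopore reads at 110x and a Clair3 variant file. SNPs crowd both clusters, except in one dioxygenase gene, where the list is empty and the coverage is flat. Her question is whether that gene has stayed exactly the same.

Ask yourselves what an empty list measures. The aligner puts each read where it fits best, and in a heavily altered cluster, that may be the other copy. Real alleles then share a column with visiting bases. A haploid caller faced with this split vote may stay silent. Flat coverage cannot help her, because the traffic can run both ways. Nor can good calls next door, because dilution differs between sites.

So she should open the pileups for both clusters and read the allele fractions. An unchanged gene should show reference support about as clean as single-copy DNA does.

Then comes the decisive move. She keeps only reads reaching far into each cluster's unique surroundings, counts them, and builds two consensuses to compare with the reference. The split votes should disappear. If they survive, she considers a third copy or an impure culture.

She also tries Medaka, matched to her basecaller. Its advantage here rests on little evidence, so she checks its calls against those consensuses. Polling other callers mostly repeats the mistake. Without copy-specific support, her answer is "unresolved."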